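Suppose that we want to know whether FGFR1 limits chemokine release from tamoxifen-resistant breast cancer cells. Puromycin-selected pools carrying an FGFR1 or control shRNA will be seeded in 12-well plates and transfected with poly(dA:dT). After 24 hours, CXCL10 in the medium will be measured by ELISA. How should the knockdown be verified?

Untransduced cells diluting the effect would be the usual concern, but selection removes them. The less obvious difficulty is that the manipulation must last through a second treatment. When a treatment reverses a manipulation, the groups grow alike, and a real effect can shrink from view. Here, cells that regained FGFR1 could release the same amount of CXCL10 as controls, and we would wrongly dismiss the gene.

Poly(dA:dT) can restore silenced FGFR1 mRNA partly or completely within 24 hours, even while the level in control cells stays constant. The cause is unknown, and the evidence covers only one hairpin. Therefore, include mock and stimulated wells of both pools, and extract RNA from the cells as you collect their medium. Calculate the fraction of FGFR1 remaining, relative to the control pool, separately for each treatment. If it approaches 1 after stimulation, treat unchanged CXCL10 as inconclusive and repeat with a knockout or an acute inhibitor.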